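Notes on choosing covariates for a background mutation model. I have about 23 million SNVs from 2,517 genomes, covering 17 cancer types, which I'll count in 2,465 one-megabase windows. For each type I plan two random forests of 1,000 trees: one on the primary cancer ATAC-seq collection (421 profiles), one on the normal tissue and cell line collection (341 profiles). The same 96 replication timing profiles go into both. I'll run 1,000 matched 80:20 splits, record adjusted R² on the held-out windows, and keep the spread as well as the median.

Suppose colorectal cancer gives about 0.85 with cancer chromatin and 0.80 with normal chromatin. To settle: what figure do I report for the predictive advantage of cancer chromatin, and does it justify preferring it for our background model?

The cancer forest gets 517 predictors and the normal forest 437, so could size alone explain the gap? Extra predictors do not automatically improve held-out accuracy, and this is only 18% more, in collections full of correlated profiles. Any real information they add is also a legitimate benefit, since I am choosing between these collections as they stand. Matching their sizes would matter for a claim that cancer chromatin is more informative per profile, which I don't need.

The adjustment must come from regressing observed on predicted counts, with one predictor. Putting 517 predictors into the formula with 493 test windows would be meaningless.

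I will report the median paired difference across splits, here about 0.05 in adjusted R², or five percentage points of variance explained. That cuts unexplained variance from 20% to 15%, a reduction of a quarter. I will give the central 95% of differences as split-to-split spread. With that spread mostly above zero, I will use cancer chromatin for the colorectal background model and judge the other 16 types on their own results.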